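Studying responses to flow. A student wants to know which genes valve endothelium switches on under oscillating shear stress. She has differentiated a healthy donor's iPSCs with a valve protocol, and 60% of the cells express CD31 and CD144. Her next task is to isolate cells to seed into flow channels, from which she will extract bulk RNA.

Her double-positive population includes vascular endothelium, whose response would blend into the profile. She should sort live CD144+ singlets further, collecting LEPR+ CLDN5− cells and excluding the vascular CLDN5+ cells. LEPR marks endocardium, valves included. NPR3 is the wrong choice because it marks chamber endocardium and misses valve endothelium. Her antibodies must bind extracellular epitopes, with live vascular cells confirming that the CLDN5 stain works. The product is endocardial-enriched and may still contain chamber cells. Since the sort has been little tested, she should first check her fractions by qPCR.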